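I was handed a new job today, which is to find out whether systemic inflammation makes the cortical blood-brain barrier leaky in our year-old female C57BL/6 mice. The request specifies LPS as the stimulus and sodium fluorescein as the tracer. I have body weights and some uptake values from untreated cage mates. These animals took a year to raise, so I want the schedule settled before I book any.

My instinct is to give one injection and go higher if nothing shows. But even young males may have no usable single evening dose, since 3 mg/kg tends to do very little and 5 mg/kg brings deaths along with leak. The better starting point is 2 mg/kg twice, a day apart. Why repetition helps is untested.

That regimen has only modest support, from two-month-old males, and findings vary between labs. I am changing both age and sex, so I must first see whether a small group survives and separates from time-matched vehicle controls.

I will keep the 12-hour light/dark cycle and work evenings, because morning dosing gives little cortical leak. I need a single lot of O55:B5 LPS at 0.5 mg/mL in PBS, with no aliquot thawed more than twice.

On day 1, I will give 2 mg/kg intraperitoneally under red light, an hour after lights-off. On day 2, each mouse gets the same volume at the same hour. I will track weights and humane endpoints all the way through.

On day 3, 24 hours after that second dose, I will give 100 µL of 100 mg/mL fluorescein subcutaneously. Forty-five minutes later, I will anesthetize, take serum, perfuse with cold heparinized PBS, and dissect the cortex for weighing and homogenizing.

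Tissue supernatant and serum diluted 1:200 each get an equal volume of 2% trichloroacetic acid and a night in the refrigerator. Then I spin them, dilute 1:1 in borate buffer, and read against standards. After dilution corrections, tissue fluorescein per gram divided by serum fluorescein per microliter gives me uptake in µL/g.

If the signal is weak, I will review the lights, injection times and aliquots before touching the dose. Evans blue would be no help as a cross-check, because this regimen is unsuitable for large tracers.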